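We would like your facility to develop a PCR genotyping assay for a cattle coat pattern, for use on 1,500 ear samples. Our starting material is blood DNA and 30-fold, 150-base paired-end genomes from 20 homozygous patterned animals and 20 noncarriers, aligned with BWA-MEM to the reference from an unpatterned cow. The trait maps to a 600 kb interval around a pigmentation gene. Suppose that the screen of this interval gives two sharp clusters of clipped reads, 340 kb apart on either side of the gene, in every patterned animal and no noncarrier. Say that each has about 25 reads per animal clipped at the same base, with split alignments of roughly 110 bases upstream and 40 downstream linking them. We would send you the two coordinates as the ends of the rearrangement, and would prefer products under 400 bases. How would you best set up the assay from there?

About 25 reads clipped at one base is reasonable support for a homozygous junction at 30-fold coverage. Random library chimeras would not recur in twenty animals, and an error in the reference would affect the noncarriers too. Sequence carried only by patterned animals would behave differently, however. The reference cow was unpatterned, so where would reads from such sequence go? The aligner would put them on the best available match, and 40 bases can easily match a repeat in cattle. A read running from the upstream flank into an insertion could thus be split between its true position and an unchanged site downstream. The same reads would create both clusters, at the same bases in every carrier, so neither their linkage nor their consistency proves that there are two breakpoints.

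The description cannot distinguish this from a true rearrangement, and an assay built on the wrong structure could miss the patterned allele altogether. Each site should therefore be sequenced across separately in a few homozygotes and noncarriers, using blood DNA, primers in unique flanks and conditions that allow products many kilobases longer than predicted. The recovered allele should then be added to the reference to confirm that all the clipping disappears on remapping. Only then should the facility design a three-primer assay for the ear samples, with distinguishable products under 400 bases for the sequenced patterned junction and its normal counterpart.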